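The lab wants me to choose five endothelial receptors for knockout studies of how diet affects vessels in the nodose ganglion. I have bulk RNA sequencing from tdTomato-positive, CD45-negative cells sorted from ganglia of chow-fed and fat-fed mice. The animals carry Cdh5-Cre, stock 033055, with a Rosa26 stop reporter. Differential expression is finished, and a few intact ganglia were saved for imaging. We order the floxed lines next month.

Before ranking anything, I need to know what was sorted. This Cre reaches almost every nodose and lumbar dorsal root ganglion neuron, apparently by acting briefly in the embryo. Excluding CD45 removes macrophages but keeps any red neurons that survived dissociation. My best "endothelial" receptor might belong to vagal afferents.

I will first compare Snap25, Tubb3 and Phox2b with Pecam1 and Cldn5 in every library. Next I will stain nodose and dorsal root ganglia from several untreated adults for NeuN and CD31 and score the percentage of red neurons, using vessels and reporter-negative littermates as controls. That check matters because the pattern is not established for every reporter. Stellate ganglia would falsely reassure me, since their neurons are spared.

If neurons contributed, I will request a new sort requiring CD31 and confirm each candidate in vessels by in situ hybridization.

The knockouts face the same risk. I will budget for crossing each allele to Tie2-Cre as well, since it spares dorsal root ganglion neurons, then check its nodose pattern and confirm endothelial deletion with both drivers.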